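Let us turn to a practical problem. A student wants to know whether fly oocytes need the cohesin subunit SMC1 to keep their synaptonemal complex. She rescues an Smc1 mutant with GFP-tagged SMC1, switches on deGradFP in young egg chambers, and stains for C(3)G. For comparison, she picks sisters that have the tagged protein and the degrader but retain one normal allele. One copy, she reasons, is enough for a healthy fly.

One copy may be enough to build the structure. But these sisters built theirs partly from tagged subunits, and she is now pulling those out. With cohesin, that can produce about half the full defect, so her comparison could miss half the answer. She should treat them as a partial-loss group and take her baseline from flies of matching Smc1 genotype without the degrader, where nothing is destroyed. Results differ among laboratories, so when you try this, score your own heterozygotes with and without the degrader.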